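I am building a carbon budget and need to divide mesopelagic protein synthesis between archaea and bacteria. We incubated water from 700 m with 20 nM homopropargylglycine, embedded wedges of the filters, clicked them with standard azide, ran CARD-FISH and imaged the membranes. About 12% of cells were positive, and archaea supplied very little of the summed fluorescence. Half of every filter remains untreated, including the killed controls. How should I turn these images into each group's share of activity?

Restain the spare halves before calculating shares. Your preparation favours bright cells, so a numerous but faint group could almost vanish from the budget. Standard azide finds roughly half as many active cells as picolyl azide, embedding first about doubles background, and the membrane adds more. A single correction factor cannot fix losses that differ between groups.

Click unembedded wedges in fresh copper mixture containing 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes in darkness. Wash three times and dry. Only then embed in 0.1% low-melting agarose, permeabilise and hybridise using a different colour. Dry the wedges face down on 3% gelatine-coated slides and peel them off, which reduces background about threefold. This full sequence is unvalidated, so first check cell counts and click signal against unhybridised wedges.

Image at least 800 DAPI-stained cells per replicate at a fixed exposure, with under 2% of killed cells above threshold. For each positive cell, calculate mean grey value × signal area / incubation hours. Divide each group's sum by the community sum. These are shares of label incorporation, and converting them to carbon needs separate calibration.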